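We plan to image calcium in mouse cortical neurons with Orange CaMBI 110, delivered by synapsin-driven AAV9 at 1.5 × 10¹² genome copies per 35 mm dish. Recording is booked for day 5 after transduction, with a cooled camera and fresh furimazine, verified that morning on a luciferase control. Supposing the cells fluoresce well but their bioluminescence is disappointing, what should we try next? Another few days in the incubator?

Most people would blame spoiled substrate, but your same-day control covers that.

I'd look at the combination of a large gene dose and time for the product to pile up. Crowded proteins can associate into forms that no longer give the signal you want, so a weak reading may mean too much material. NMR spectroscopists meet this when a folded protein clumps, loses the signals from its core and gets mistaken for an unfolded one.

Your neurons are the concentrated sample. If you read their dimness as poor expression, you will wait, lose more usable cells and underestimate the calcium responses.

Overexpressed Orange CaMBI 110 does form puncta, perhaps because its dimeric fluorescent proteins link sensors together. Affected cells keep fluorescing, but barely luminesce and don't respond to stimulation. At your dose, expect extensive puncta by day 5, although that timing is only roughly established.

Move the booking to day 4, and check fluorescence at high magnification each day from day 3. Faint, diffuse cells may deserve another day. Punctate cells call for a fresh culture imaged earlier, or a trial with less virus. For more signal, use 100 µM furimazine, a high-aperture 40× objective, no emission filter, 2×2 binning and 2-second exposures. Even on day 4, drop punctate cells before viewing their traces, and say what fraction you dropped.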